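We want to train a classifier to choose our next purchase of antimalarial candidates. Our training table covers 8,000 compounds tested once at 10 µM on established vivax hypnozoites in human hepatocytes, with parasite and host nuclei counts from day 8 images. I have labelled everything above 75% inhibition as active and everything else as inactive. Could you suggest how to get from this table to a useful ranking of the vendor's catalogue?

Repair the labels before training. Your inhibition values measure parasite removal, which apparently depends on functioning host cells. Selective compounds that harm hepatocytes at 10 µM can leave hypnozoites visible, and your model would learn to avoid their chemistry. Withhold every compound with around 20% or more nuclei loss, regardless of its score, since toxicity also creates false hits. Reassay those at 1 and 0.1 µM, and label them active only for reproducible inhibition with nuclei preserved. Leave any you cannot reassay unlabelled. Then train, validate on held-out scaffolds, and rank the catalogue.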